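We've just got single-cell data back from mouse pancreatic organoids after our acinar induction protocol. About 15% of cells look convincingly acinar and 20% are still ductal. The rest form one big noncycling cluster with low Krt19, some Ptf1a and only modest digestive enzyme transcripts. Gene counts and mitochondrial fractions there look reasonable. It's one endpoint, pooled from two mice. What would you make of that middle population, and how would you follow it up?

They're most likely partly redifferentiated cells that have lost ductal identity without maturing. One endpoint can't tell you whether they're progressing or stalled, even with pseudotime.

First, correct for ambient RNA with SoupX or CellBender, since acinar transcripts contaminate other droplets. Then subcluster and compare with adult pancreas. Ptf1a with low Rbpjl and Bhlha15 supports immaturity, Sox9 and Onecut2 suggest lingering metaplasia, and high Cdkn1a and Cdkn2a raise senescence.

Next, keeping three mice separate, sample midway, at your endpoint and five days later, comparing continued induction with inhibitor withdrawal. If you use dexamethasone or picropodophyllin throughout, start by withdrawing just those at day 4. In acinar-derived organoids they initiate redifferentiation, but continued exposure can hold enzymes down even as Krt19 and cycling fall. Stain for PTF1A, MIST1, amylase and KRT19 before buying more sequencing, and count absolute numbers to catch selective survival. More mature cells with time alone argues for longer induction, while improvement only after switching argues for a separate maturation stage.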